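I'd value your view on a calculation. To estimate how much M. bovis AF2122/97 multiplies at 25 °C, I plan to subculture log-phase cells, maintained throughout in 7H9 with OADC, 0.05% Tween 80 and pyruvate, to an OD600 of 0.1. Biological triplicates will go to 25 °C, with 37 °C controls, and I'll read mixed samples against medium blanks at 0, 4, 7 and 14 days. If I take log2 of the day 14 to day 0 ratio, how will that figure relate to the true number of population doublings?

I start from what the calculation assumes: log2 of the OD ratio equals net population doublings if each cell contributes about the same turbidity at both times. A rise from 0.1 to 0.2 would be one doubling, and a rise to 0.4 would be two.

My first thought with mycobacteria is clumping, since aggregates breaking apart could raise OD without division. To mimic even one doubling, though, dispersal would have to double the turbidity, which would need a heavily aggregated inoculum. These are log-phase cells kept in Tween throughout, so they meet no new dispersing condition, and the samples are mixed before reading. I would expect little effect.

Next I wonder about cell size. After cooling, cells may add some mass without dividing, or finish divisions already under way. A 20–30% change in scattering per cell would shift the estimate by roughly 0.3 to 0.5 doublings. That would stop me interpreting a drift from 0.10 to 0.12 as multiplication, but it would not confuse near-stasis with substantial growth. The day 4 and day 7 readings will help distinguish an early adjustment from a sustained rise.

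Finally, I consider the instrument's linear range. The 37 °C controls will probably exceed it, so I would dilute samples reading above roughly 0.6 to 0.8. They may also plateau before day 14, making their endpoint a measure of yield rather than growth rate. Neither is likely to matter at 25 °C, where M. bovis should grow very little.

I would therefore use the calculation as planned. The blank-corrected log2 ratio should approximate the true net number of doublings, probably to within roughly half a doubling, with no reason to expect a large systematic bias. At 25 °C I expect a figure near zero or up to about one, against several doublings at 37 °C.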